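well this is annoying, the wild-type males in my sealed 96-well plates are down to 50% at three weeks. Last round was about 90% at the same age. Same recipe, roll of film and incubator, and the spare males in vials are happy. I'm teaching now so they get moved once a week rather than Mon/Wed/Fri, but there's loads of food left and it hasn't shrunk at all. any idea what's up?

My bet is the weekly transfers. Sealed wells can get too wet long before food runs out, and the lack of shrinkage argues against drying. In order, I'd suspect:

1. Condensation is trapping flies. Droplets build up and merge between changes, and some wild-type strains seem especially vulnerable. Check for droplets, wet or stuck bodies and deaths late in each week. Go back to transfers every two to three days, and let plates dry and reach incubator temperature before loading.
2. The food is fouling with waste and bacteria. Look for a shiny film and sour smell. More frequent transfers help here too.
3. Air holes are clogging over the week. Check under the scope and add another per well.

Next round, split siblings between Mon/Wed/Fri, Monday/Thursday, weekly, and weekly with extra holes. Pouring ahead and refrigerating plates in bags saves time. Until you know a lighter schedule works into old age, borrow someone to restore Mon/Wed/Fri or run fewer plates.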